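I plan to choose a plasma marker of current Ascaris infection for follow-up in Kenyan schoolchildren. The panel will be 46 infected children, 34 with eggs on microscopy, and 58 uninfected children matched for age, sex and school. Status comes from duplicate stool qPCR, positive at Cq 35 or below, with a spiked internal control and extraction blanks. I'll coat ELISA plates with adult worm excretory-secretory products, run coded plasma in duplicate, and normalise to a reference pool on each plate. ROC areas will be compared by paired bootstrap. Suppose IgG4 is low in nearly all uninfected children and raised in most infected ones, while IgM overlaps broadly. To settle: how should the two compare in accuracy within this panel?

ROC area measures how often an infected child reads higher than an uninfected one. IgG4 will rank most such pairs correctly, whereas broadly overlapping IgM values will rank many wrongly. Antibody persisting from past infection or raised against other worms could blur the separation, but IgG4 is low in nearly all the matched controls, so neither is doing much harm here. Both markers also face the same children and qPCR reference.

IgG4 should be clearly more accurate within this panel, with high specificity, good sensitivity and a larger ROC area, while IgM lies nearer 0.5. The paired bootstrap will probably support that difference, making IgG4 the marker to take forward.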